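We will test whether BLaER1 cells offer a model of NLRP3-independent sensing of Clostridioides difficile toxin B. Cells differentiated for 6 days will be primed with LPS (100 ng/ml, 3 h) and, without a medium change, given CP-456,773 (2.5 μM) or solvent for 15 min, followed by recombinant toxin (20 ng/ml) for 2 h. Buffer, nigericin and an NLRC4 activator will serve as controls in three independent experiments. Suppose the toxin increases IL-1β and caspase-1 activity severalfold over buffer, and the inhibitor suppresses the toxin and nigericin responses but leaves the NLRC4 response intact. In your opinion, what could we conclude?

You could conclude that toxin B activates the inflammasome in these BLaER1 cells mainly through NLRP3. Under the conditions tested, they would therefore not provide a model of NLRP3-independent sensing of the toxin.

The rise in both IL-1β and caspase-1 activity indicates inflammasome activation, and CP-456,773, also called MCC950, is a selective NLRP3 inhibitor. Suppression of the nigericin response shows that it worked at this dose and preincubation time. The intact NLRC4 response shows that treated cells can still activate caspase-1 and release IL-1β, which argues against general toxicity, loss of pro-IL-1β or interference with the assays. Adding the inhibitor after priming also makes an effect on priming unlikely.

One might wonder about the LPS left in the wells, because LPS alone can trigger NLRP3-dependent IL-1β release in BLaER1 cells. To explain the result, however, it would have to account for the difference between toxin and buffer. The buffer wells receive the same LPS for the same five hours or so, and the toxin raises both readouts severalfold above them. That increase is attributable to the toxin, and it is suppressed by the inhibitor, so the LPS background does not change the interpretation.

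Toxin B can activate Pyrin in other cells by inactivating RhoA, but a substantial, independent Pyrin response here should have persisted with NLRP3 blocked, just as the NLRC4 response did. The experiment does not tell you why that route contributes so little, or whether NLRP3 senses the toxin directly.

Report the three experiments with toxin and buffer values side by side, with and without inhibitor, so that the extent of suppression is clear. The supported statement is that LPS-primed BLaER1 cells, differentiated for six days, respond to 20 ng/ml toxin B over two hours in a predominantly NLRP3-dependent manner.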